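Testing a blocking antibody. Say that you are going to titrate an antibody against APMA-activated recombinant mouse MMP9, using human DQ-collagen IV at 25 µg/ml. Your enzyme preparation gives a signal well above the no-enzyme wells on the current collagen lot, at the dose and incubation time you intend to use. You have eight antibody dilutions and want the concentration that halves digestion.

Mouse MMP9 at about 1 nM usually calls for gelatin or peptide, as no usable collagen IV signal is expected. Your preparation already cleaves this lot at your dose, so proceed.

1. Keep that dose and lot, because they give a measurable signal.
2. Plate the dilutions with antibody-free and no-enzyme wells, which define full activity and background.
3. Incubate at 37°C for your usual time, and read at 495/515 nm to detect the unquenched dye.
4. Calculate 100 × [1 − (inhibited − blank) / (uninhibited − blank)], and fit the curve to find 50% inhibition.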